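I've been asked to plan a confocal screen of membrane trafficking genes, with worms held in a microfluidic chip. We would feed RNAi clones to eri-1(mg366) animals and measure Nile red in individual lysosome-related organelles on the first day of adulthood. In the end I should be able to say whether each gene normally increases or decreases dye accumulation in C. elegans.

Sharp images will tell me what happens in eri-1, but my claim concerns ordinary worms. Although many knockdowns just have milder effects in N2, some do the opposite there. For example, daf-9 RNAi brightens these organelles in eri-1 and dims them in N2.

Most of my follow-up effort should therefore go into four independent N2 repeats of the hits, with each strain compared with its own vector control. Where the signs disagree, I'll load both strains on one day, matched for stage and raised on the same bacterial cultures. Empty vector and pgp-2 RNAi will provide the baseline and a dim control, and I'll check for stalled development and injured intestines. Persistent disagreements in healthy animals need a mutant or rescue. Afterward, I could dilute the RNAi bacteria to see whether eri-1 falls into line.

Is dilution certain to remove the disagreement? No. It is unproven for these reversals, and stronger RNAi is only a suspected cause. The strain comparison is useful regardless. I'll report both directions and base each disputed gene's role on the genetics.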